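A measurement that responds to several things overstates whichever one it is named after. Drug "metabolism", measured as disappearance from an enzyme mixture, includes losses that are not metabolic. These differ between preparations for reasons still unknown, so one preparation's control cannot safely correct another's.

"Free cysteine", measured after adding a capping reagent to a cell extract, includes cysteine that the reagent pulls from a complex with pyruvate. A real drop in the free pool can go unseen. Both assays need a readout that distinguishes the contributors.

Exercise.

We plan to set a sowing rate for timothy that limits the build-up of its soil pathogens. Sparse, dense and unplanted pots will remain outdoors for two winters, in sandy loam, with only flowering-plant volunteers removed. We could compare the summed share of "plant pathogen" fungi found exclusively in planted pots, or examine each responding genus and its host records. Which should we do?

Solution. Filtering against a control still leaves a mixed total, and anything irrelevant that the control fails to reproduce survives the filter. Mosses readily settle in outdoor pots, and their parasites qualify as plant pathogens. Like the unexplained drug loss, they may differ between control and sample. Like the bound cysteine, they may hide a real change. Pressure on timothy would be overestimated, and either sowing rate could wrongly win. No new assay is needed to begin, though, because the reads already distinguish taxa.

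Examine the genera. A treatment effect can rest mostly on one fungus whose probable host is moss. Your weeding does not touch moss, and a fungus confined to planted pots may simply benefit from their shade or moisture. Test genera individually with false discovery rate correction, check the identity and hosts of the leading contributors, and repeat the comparison without the dominant taxon and specialists on other plants. Let plausible timothy pathogens determine the sowing rate.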